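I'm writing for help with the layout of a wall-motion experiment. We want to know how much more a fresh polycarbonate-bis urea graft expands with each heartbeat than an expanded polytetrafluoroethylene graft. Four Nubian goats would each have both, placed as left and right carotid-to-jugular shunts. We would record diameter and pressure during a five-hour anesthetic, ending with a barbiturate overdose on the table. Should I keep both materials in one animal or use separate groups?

Keep them together. The reason to hesitate over two neck shunts comes from goats kept alive afterward, some of which develop narrowed jugulars on both sides and brain swelling within about four weeks and have to be put down. That outcome varies from lab to lab, so it is something to check for in a recovery protocol. Yours ends on the table at five hours, before the veins can narrow in this way and with no waking period for brain illness to emerge.

Assign the materials to left and right at random. Once blood pressure is steady, record diameter and pressure in both grafts over several heartbeats. For each graft, divide the change in diameter by the diastolic diameter, and then by the pulse pressure. Take the difference between materials within each goat.

Both grafts will then share the same heart rate and anesthetic depth, whereas separate groups would add variation and cost four more goats. Book the four paired procedures.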